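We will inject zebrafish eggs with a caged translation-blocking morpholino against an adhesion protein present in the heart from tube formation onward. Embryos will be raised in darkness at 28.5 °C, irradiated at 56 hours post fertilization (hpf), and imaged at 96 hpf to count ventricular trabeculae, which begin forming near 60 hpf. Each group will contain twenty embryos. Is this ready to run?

The draft stops production of something already present, then expects it to be missing four hours later. Cells can keep working on what they have made, so such interventions often act late. Here, leftover adhesion protein could support trabeculation and make the gene look dispensable.

Uncaging can need nearly a day of lead. Polarity proteins in photoreceptors require irradiation around 30 hpf for differentiation at 52 hpf, and ten hours' lead does little, probably because the protein lingers. The heart's delay may differ, so pilot it first:

1. Uncage at 38 hpf, with further groups at 32, 44 and 50 hpf.
2. Stain some of each group for the protein at 60 hpf.
3. Keep injected, unirradiated siblings until fixation to reveal leakage.
4. Adopt the latest time that depletes the protein while sparing earlier heart development.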